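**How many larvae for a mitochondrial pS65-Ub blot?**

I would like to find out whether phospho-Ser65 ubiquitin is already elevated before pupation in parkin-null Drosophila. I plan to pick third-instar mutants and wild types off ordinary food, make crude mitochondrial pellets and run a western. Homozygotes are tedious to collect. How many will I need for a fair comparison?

Start with whole larvae before collecting enough for pellets, because direct lysate detects the accumulation at that stage. In untreated young adult nulls, the rise is striking in lysate yet largely missing from crude fractions, perhaps because the damaged mitochondria separate abnormally and get thrown away. Larval pellets would need checking for the same failure.

Take the adult recipe as your starting point: 5–20 animals in 180 µL of cold RIPA with protease and phosphatase inhibitors. Give them three 10-second bursts with 1.4 mm ceramic beads, chilling between bursts, followed by 10 minutes on ice. Clear at 21,000 × g for 5 minutes, then clear the supernatant again for 10. Run 30 µg per lane, with Pink1-null larvae as the specificity control.

Should you want pellets later, pool the larvae of each genotype and send half through each procedure. Put equal protein on the same membrane and take one exposure. The pellets are usable only if they retain the gap between mutant and wild type. To answer your present question, collect for lysates and skip the isolation.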